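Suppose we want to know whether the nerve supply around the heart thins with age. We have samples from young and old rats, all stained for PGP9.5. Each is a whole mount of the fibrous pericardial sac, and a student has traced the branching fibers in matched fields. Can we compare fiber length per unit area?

Yes, we can. Remember when this marker gets us into trouble. Cardiomyocytes make PGP9.5 too, apparently most of the total in healthy mouse ventricle, so grinding up myocardium gives a band that cannot measure nerves. Now look at our specimen. Fibrous pericardium is connective tissue without cardiac muscle, and we can see the individual fibers. There is no myocyte signal to remove. So divide traced length by sampled area, average the fields for each rat, and compare the ages just as you normally would.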